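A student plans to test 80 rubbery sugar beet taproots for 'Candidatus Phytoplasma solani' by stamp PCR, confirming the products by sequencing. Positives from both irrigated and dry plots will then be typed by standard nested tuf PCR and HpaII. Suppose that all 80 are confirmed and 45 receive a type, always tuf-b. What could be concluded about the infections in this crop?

Two tests are being applied to the same specimens, and only one accounts for them all. A blank in a classification test neither cancels a confirmed detection nor inherits the majority label. Nor is that label reliable if it covers several classes.

Losing 35 of 80 would be unsurprising for this PCR in beet, although the cause is unknown. Calling those roots uninfected would understate infection, and calling the crop uniformly tuf-b could conceal abundant tuf-d.

Only the 80 infections are established. The student should rerun weak and negative extracts with fusAF1/tufBR1 followed by semi-nested fusAF2/tufBR1, expecting to recover most. Every product, including the original 45, then needs separate HpaII (37°C) and TaiI (65°C) digests, read against tuf-a, tuf-b and tuf-d references amplified with the corresponding primers.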